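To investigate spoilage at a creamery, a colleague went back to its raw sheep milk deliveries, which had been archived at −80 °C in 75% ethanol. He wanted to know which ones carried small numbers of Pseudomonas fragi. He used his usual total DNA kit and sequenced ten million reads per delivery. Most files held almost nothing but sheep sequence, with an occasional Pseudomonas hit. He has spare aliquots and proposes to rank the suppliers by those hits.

Files like these arise because milk carries animal cells, each holding roughly a thousand times as much DNA as a bacterium. Total extraction keeps it all, so rare organisms get few reads or none. The occasional hits could also come from reagents, and they cannot yet support a ranking.

The most useful change is to lyse the sheep cells selectively and digest their DNA first. One might fear that ethanol-damaged bacteria would lose their DNA too, but depletion can still work after this storage. That evidence comes only from Brucella with one kit, and partial losses remain possible, so Pseudomonas needs a pilot.

1. Split samples for extraction with and without depletion. Include unspiked milk, milk spiked with P. fragi before preservation, and blanks for each kit.
2. Thaw and mix 4 mL of preserved sample, equivalent to 1 mL of milk.
3. Spin at 16,000 × g, draw off all the supernatant, and resuspend in 200 µL of PBS.
4. Follow HostZERO, finishing host depletion before bead beating in a precooled mill for 3 minutes at 50 Hz. Then purify the DNA.
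5. Prepare TruSeq Nano libraries, using a fixed 50 µL of any extract below 2 ng/µL. Low yields are expected.
6. Sequence, classify with Kraken2, and check target hits with BLAST.
7. Keep depletion if target reads per million increase and stand well above the unspiked milk and blanks.
8. Plan the full run by multiplying the pilot's reads per million by the depth in millions to get expected target reads.

The blanks matter especially here, because kit DNA can imitate enrichment of Pseudomonadaceae, the target's own family. He should also save an undepleted portion if Moraxellaceae, Staphylococcaceae, rare families or resistance genes interest him, since depletion can reduce them. The procedure is unsuitable for tracing free DNA left by bacteria that have already burst.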